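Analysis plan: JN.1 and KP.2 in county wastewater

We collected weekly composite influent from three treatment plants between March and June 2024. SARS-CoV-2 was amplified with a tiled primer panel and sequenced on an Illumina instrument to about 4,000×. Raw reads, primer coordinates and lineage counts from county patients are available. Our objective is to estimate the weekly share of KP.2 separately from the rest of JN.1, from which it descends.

Only a few substitutions separate KP.2 from JN.1, and some also arose on other JN.1 branches. A fit using one barcode per lineage can therefore credit those genomes to the wrong group. Depth checks and bootstraps will miss this bias, since it lies in the references. We will use WEPP to fit individual genomes, or haplotypes, and assign lineage totals last.

1. We will supply reads, primer coordinates, the reference genome and a complete, lineage-labeled mutation-annotated tree covering spring 2024, with inferred ancestors.
2. Bases below Phred 20 and alleles below 0.5% will be masked. Haplotypes differing only at uncovered sites will be grouped.
3. Reads will be placed by parsimony and weighted by 1/[(1 + mismatches) × number of equally good placements].
4. Each node's score will be its summed weights times the square root of the genome fraction its reads cover. Up to 300 nodes will be selected, best first, subtracting each selection's reads from the remaining scores.
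5. Neighbors will bring the pool to about 5,000 candidates. Proportions will minimize depth-weighted absolute differences between observed and predicted allele frequencies.
6. Haplotypes below 0.5% will be merged into their nearest candidate, rarest first, before refitting.
7. We will add neighbors within two mutations of survivors and repeat fitting and pruning until stable, for at most ten rounds.
8. Proportions will be summed into KP.2, remaining JN.1 and other lineages, including aliased descendants. Groups sharing indistinguishable haplotypes will be pooled.

An allele will be flagged as unexplained if its weighted residual lies over two standard deviations from the mean, its depth exceeds 60% of average, and its error exceeds half its observed frequency.

Because validation of this approach is limited, we will test the split on simulated mixtures of real patient genomes. We will also compare estimates with county cases, allowing roughly a week's lag.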